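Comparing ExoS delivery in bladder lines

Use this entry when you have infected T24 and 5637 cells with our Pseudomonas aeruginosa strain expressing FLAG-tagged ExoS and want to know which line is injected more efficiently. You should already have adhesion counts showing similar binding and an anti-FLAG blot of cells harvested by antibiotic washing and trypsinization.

1. Infect chamber slides exactly as for the blot, adding a time point before rounding. You need to measure uptake because ExoS from internalized bacteria survives trypsin, and uptake can vary severalfold between lines with equal adhesion.
2. Stain bacterial surfaces green before permeabilizing. Then fix, permeabilize, and stain all bacteria red. Intact membranes exclude the first antibody, so red-only bacteria are internal.
3. Tally internal and external bacteria separately in about 150 cells per condition across independent experiments. This step matters most, because colony counts merge the two.
4. Calculate T24-to-5637 ratios for the band and for each count per cell. A band ratio near the internal ratio points toward uptake. Dividing by external counts leaves that contribution in place.
5. Blot for the RalA mobility shift, because a stronger FLAG band with less modification warns that some ExoS may not reach its targets.
6. If signal follows uptake, record greater cell-associated ExoS accompanying greater internalization, since correlation cannot exclude extra injection. If uptake is similar or negligible, differential injection remains plausible.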